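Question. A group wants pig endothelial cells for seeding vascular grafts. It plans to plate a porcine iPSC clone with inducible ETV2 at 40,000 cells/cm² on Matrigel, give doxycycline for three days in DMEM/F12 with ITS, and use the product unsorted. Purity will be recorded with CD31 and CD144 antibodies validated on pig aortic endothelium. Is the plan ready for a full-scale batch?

Model answer. Antibody cross-reactivity, the first worry in a new species, is covered by the validation. What remains untested is the assumption that a routine growth supplement is neutral while a transgene redirects the cells. Background ingredients can alter the outcome of a forced fate change, even when they were never intended as signals.

ITS contains insulin. In human cells, ETV2 can give over 90% purity in plain DMEM/F12, less when insulin is added, and roughly 30% in the richer LaSR medium. The explanation is unknown and the evidence across labs is mixed, so in pig cells this is grounds for suspicion only. If it applies, the grafts would receive a mixed population, and the shortfall might be blamed on the species.

The group should run a pilot first, because induction medium may largely determine purity. It should compare DMEM/F12 with and without ITS, using 1 µg/mL doxycycline, at the planned density and at 100,000, 200,000 and 300,000 cells/cm². Dense seeding allows for the decline expected without supplements. It should measure double positives on day 3, replate on collagen IV in endothelial growth medium, and count again on day 5. The condition to scale up is the purest one whose numbers recover after replating.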